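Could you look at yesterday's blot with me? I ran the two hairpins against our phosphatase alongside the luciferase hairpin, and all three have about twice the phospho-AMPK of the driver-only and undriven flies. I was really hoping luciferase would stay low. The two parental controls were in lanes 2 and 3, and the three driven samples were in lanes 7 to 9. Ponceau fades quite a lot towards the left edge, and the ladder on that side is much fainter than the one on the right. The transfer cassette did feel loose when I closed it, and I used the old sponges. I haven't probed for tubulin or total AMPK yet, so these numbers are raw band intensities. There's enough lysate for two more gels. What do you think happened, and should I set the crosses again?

My best bet is uneven transfer, so don't reset the crosses yet. Your parental controls sat on the side where both Ponceau and ladder are faint, which would make all three driven samples look high. The weak ladder points to poor contact in that loose cassette rather than underloading.

Rerun one gel with fresh sponges, a snug sandwich and the bubbles rolled out, interleaving controls and driven samples. Check that Ponceau is even before probing, then normalise phospho-AMPK to total AMPK. Keep the remaining lysate in reserve, and don't try to rescue yesterday's numbers with tubulin.

If luciferase drops to parental levels, transfer was the culprit. If it stays high, suspect genetic background or hairpin expression itself, which in neurons may roughly double phospho-AMPK even without a target. Fresh crosses wouldn't fix either, so judge your phosphatase hairpins against luciferase.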